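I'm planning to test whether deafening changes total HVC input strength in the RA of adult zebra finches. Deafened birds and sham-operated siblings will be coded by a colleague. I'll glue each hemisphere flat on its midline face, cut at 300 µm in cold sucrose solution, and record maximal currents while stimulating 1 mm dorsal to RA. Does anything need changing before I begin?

Look at what sets your blade's direction: a convenient anatomical surface. Pathways have no obligation to run parallel to such a surface, even when their two ends are equally far from it. Those that diverge get interrupted, while the remainder still respond and make the preparation seem sound.

That is probably what happens to HVC fibers when a hemisphere lies flat. Your "total" would be the strength of a surviving subset, and a change carried by the missing fibers would go unseen.

I would change the mounting, because an oblique slice can retain HVC-to-RA connections lost from a straight parasagittal one. Make a wedge of about 26° for the vibratome stage and glue the midline face to it, with the dorsal edge at the low end. Keep your 300 µm thickness, and take the slice where RA is over 600 µm across and incoming fibers are most plentiful.

The benefit hasn't been quantified, so try flat against tilted hemispheres in unoperated birds. Let the maximal evoked current decide: a larger one, without larger single-fiber responses, means that more inputs survived. Then mount deafened and sham brains identically at the angle you select.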